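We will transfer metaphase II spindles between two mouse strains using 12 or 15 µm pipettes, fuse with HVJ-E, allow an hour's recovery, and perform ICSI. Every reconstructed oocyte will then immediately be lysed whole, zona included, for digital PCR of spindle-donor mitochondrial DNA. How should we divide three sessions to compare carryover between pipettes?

The draft leaves manipulated cells waiting, and cells can react to handling in ways that distort a later test of function. Here, transfer may restart meiosis before sperm arrives. Reports are mixed, so a fertilization study should check this order against injecting first and transferring immediately.

For that reaction to bias carryover, however, it must change which mitochondrial genomes reach the tube. You collect everything inside every zona, without selecting for fertilization, so even an extruded polar body is counted. Your order can stay.

1. Use both pipettes in each session, alternating between them.
2. Fuse, rest, inject and lyse as drafted.
3. Divide spindle-donor copies by total copies for each oocyte.
4. Compare pipettes within sessions.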